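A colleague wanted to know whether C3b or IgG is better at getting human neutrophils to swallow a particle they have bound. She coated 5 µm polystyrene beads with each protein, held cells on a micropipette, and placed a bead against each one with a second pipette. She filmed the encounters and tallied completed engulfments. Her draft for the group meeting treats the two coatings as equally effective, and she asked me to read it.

The films show how engulfment proceeds, but they cannot support that conclusion. Pipette-held neutrophils readily take up either coating, whereas in suspension many bound C3b beads stay outside and most bound IgG beads go in. Firm, prolonged contact may push cells into engulfing, although that explanation is unproven.

She should rank the coatings in freely mixed samples. This means attaching an Atto647 oligonucleotide covalently to the beads, coating them at matched densities below the uptake plateau, and including uncoated controls. After shaking about ten beads per cell in serum-free medium for 10–25 minutes at 37°C, she should chill and split each sample. One half gets buffer, and the other gets 1 µM complementary oligonucleotide carrying BlackBerry Quencher. Both are fixed after ten minutes on ice.

Flow cytometry then gives the background-subtracted mean fluorescence of all neutrophils with quencher (Q) and without it (U). The internalized fraction is (Q/U − r)/(1 − r), where r is the same ratio for free beads. Her conclusion should rest on that fraction, compared within each donor.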